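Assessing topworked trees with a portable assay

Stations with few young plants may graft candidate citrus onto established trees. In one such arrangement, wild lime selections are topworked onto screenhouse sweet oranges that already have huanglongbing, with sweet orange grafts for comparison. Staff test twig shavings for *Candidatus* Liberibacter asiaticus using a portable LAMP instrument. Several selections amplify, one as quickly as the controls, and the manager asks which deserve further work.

The customary rule is to remove any selection with a positive twig, but this confuses containing bacterial DNA with supporting infection. LAMP, like qPCR, amplifies DNA from dead cells, and the tree beneath probably supplies bacteria continuously. Even terminal twigs can give a strong signal while their leaves are negative and their buds transmit nothing. Neither distance from the graft nor speed of amplification settles the matter.

Apply this sequence to both selections and control grafts.

1. Establish that each supporting tree is infected. Send doubtful samples for qPCR, provisionally reading Ct up to 34 as positive, 34–36 as suspect, and higher values as negative. These cutoffs do not convert to LAMP times.
2. Collect midribs and flush, free of twig tissue, at intervals over about two years. Confirm negatives by qPCR.
3. Take budwood early, because a failing tree can kill a resistant graft. Set two apical pieces of 3–5 cm on healthy sweet orange and assay some of each. Pinch the recipients' tips at three months, then assay their leaves at one and two years. Enter failed grafts as missing.
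4. If resources allow, root cuttings and assay their leaves ten months later. A persistent stem signal in these plants cannot be attributed to continuing import, since no infected source is attached.
5. Finish by heading each graft back to 5 cm above its union. New growth pulls bacteria upward, so assay the fresh leaves at 30 days.

Remove selections whose leaves are repeatedly infected or whose wood transmits as the controls do. Advance those with negative leaves, regrowth, and recipients, provided the controls became positive. Where terminal twigs remain positive, describe the resistance as apparent and note the stem DNA. Experience is limited to a few greenhouse genotypes on a single rootstock, so keep checking topworked trees for low-level infection.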